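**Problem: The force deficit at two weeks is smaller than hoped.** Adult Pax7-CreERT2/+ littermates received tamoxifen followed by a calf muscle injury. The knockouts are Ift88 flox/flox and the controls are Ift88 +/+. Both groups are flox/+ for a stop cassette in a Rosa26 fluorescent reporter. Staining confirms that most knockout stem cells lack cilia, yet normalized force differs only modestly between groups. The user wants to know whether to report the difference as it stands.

One deleted Ift88 allele can lower both ciliation and regenerative capacity in adult mouse muscle stem cells, by an amount that remains uncertain. Controls containing Cre-positive Ift88 flox/+ mice can therefore hide part of a knockout effect. Here, the single floxed allele is at the reporter locus and is shared by both groups. The controls keep both Ift88 copies and are matched for Cre and tamoxifen, so that dilution does not apply. Subtract mean normalized knockout force from the control mean, and report the difference unadjusted, with its confidence interval.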